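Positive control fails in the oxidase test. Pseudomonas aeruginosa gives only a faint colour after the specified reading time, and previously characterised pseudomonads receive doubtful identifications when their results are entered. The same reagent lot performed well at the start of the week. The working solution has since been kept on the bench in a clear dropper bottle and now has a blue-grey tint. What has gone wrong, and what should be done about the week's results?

The working solution has almost certainly oxidised in light and air, as the blue-grey tint indicates. Discard it and prepare fresh 1% tetramethyl-p-phenylenediamine dihydrochloride in distilled water.

Test overnight cultures from non-selective, glucose-free agar with a plastic loop. P. aeruginosa should turn deep purple within 10 seconds while E. coli stays colourless. If that fails, try a fresh control culture, then another lot or commercial strips.

Treat all oxidase results since the last passing control as invalid, including positives, because tinted reagent can mislead either way. Retest from fresh subcultures, re-enter the profiles, amend any affected reports and record the failure.

From now on, make the solution daily in an amber or foil-wrapped bottle and run both controls before use.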